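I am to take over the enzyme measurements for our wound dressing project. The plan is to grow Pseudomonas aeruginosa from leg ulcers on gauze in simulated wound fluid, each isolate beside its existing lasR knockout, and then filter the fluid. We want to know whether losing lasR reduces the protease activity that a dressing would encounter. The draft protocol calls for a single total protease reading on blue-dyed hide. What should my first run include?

It should include casein, because I couldn't interpret an unchanged hide reading alone. Some clinical lasR mutants digest hide like their parents while being plainly deficient on casein and elastin. That is known from engineered mutants of early cystic fibrosis isolates in synthetic cystic fibrosis medium. The cause is unknown, and I'll have to find out directly whether it happens with ulcer strains on gauze.

I'll correct for growth and split each filtrate between hide and skim milk agar, adding elastin if we have it. Each 6 mm paper disk gets 30 µL, and after 16 hours at 37°C I'll record the zone diameter less the disk. I also need filtrate inactivated at 95°C for 10 minutes, plus diluted wild-type samples to show that a decrease is detectable in this fluid.

Every pair needs this comparison, since one ulcer isolate can't vouch for another. Where hide shows the loss seen on milk, I can keep it for that strain in this model. Everywhere else, I'll base the answer on casein clearing.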